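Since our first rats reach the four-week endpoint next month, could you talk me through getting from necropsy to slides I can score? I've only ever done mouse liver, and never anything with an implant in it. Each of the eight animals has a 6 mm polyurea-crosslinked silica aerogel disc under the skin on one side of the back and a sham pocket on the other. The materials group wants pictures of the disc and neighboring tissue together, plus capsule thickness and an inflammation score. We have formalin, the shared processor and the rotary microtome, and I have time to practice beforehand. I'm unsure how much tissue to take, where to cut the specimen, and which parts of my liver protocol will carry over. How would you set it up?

I'd leave the disc in its tissue, use paraffin and mount on egg albumin-coated glass. This aerogel readily detaches early in staining from Superfrost, silane and poly-L-lysine slides, leaving a gap where the disc was. Your liver fixative and H&E carry over, but processing and drying need longer. Practice now with spare discs in surplus rat skin, checking that they cut acceptably and stay on through both stains, since retention isn't guaranteed, especially with trichrome.

At necropsy, clip the fur and take a roughly 2 cm square, from skin through the underlying muscle, without opening the pocket. Take the sham identically, using the scar as a guide. Pin flat and fix in 15 to 20 volumes of neutral buffered formalin for 48 hours.

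Bisect through the disc's center, perpendicular to the skin, photograph it and trim to 3 to 4 mm slices. Process one half overnight, about an hour per station with three waxes under vacuum, and embed cut face down. Keep the other in 70% ethanol for resin embedding if paraffin fails.

Cut chilled blocks slowly at 5 µm onto the albumin slides, taking spares. Dry overnight at 37°C and bake for 30 minutes at 60°C. Stain three levels with H&E and one with Masson's trichrome. If the disc crumbles, try tape transfer.

On coded slides, measure the capsule at five set points per face, keeping skin and deep sides separate and avoiding tears. Score inflammation from 0 to 4 using ISO 10993-6 criteria. Recut if the disc has fallen off, since it can take adherent cells with it, and never score a gap alone as degradation. Average within each rat and compare with its sham, so your n is eight.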